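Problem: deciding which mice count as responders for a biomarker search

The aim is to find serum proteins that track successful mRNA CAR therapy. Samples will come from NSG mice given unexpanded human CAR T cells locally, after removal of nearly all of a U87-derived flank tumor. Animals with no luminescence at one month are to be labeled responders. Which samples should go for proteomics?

Remissions like these arise even without a CAR: unexpanded T cells alone remove most or all such remnants. Your labels could therefore yield markers unrelated to the receptor.

Expand CAR and same-donor mock cells for about five days after activation, and expect about half of controls to clear even then. Begin by dosing on days 0 and 5 and comparing log bioluminescence through days 2–8. Track late outcomes as well, since your CAR may respond on another timescale. Define response relative to the mock group, and submit sera from both groups.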